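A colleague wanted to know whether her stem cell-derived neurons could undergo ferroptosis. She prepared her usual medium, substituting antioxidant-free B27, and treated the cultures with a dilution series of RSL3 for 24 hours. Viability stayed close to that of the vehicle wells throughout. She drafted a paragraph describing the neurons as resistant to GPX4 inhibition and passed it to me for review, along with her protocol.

Her conclusion is premature, because the protocol lists 0.1 mM β-mercaptoethanol (BME). This thiol is known for supplying cysteine, so it is easily overlooked when a drug acts further downstream. Yet it can suppress killing by RSL3 too, and changing the B27 leaves it in place.

I would divide one differentiation between media with and without BME, keeping density and other supplements equal. The BME-free wells need a thorough medium exchange and BME-free drug dilutions, and their vehicle controls must stay healthy. Both sets should receive twofold RSL3 dilutions, from about 2 µM to below 1 nM, for 24 hours. Percent viability is 100 × (treated − blank) / (vehicle − blank), with each medium supplying its own controls.

If death appears only without BME, her medium was hiding the sensitivity. Rescue by 1 µM ferrostatin-1 and BODIPY-C11 oxidation in GFP-free cells would then identify it as ferroptosis. Evidence for this protection is limited and labs disagree, so she needs both curves before rewriting the paragraph.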